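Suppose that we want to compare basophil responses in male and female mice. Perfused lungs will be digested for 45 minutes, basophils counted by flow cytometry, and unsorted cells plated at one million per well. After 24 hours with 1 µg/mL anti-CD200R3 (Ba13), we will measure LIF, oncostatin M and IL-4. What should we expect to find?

Unequal basophil numbers are the familiar concern, but the counts will reveal those.

Less conspicuous is that nothing is sampled between provoking the cells and ending the experiment. Any effect that wanes in the meantime will be underestimated. In kidney tubules, for example, sodium current climbs within minutes of adding trypsin and then falls, probably through channel breakdown, so a patient observer records too little activation.

In lung digests, the waning signal is LIF, which can show an increase at three hours and none at 24. The other two persist if induced, but Ba13 at this dose may induce none of the three, even though its target's transcript is present. That failure is unexplained and cannot be deduced from timing. We should thus be prepared for control-level readings that make both sexes seem unresponsive.

Stimulate instead with anti-FcεRIα (MAR-1) at 1 µg/mL, which can elicit all three from naive, unprimed cells. Harvest at three hours, when there is less spontaneous release, and judge activation by IL-4 above each sex's isotype control. Since results differ among laboratories, confirm the choice in a pilot that includes Ba13 and separate 24-hour wells.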